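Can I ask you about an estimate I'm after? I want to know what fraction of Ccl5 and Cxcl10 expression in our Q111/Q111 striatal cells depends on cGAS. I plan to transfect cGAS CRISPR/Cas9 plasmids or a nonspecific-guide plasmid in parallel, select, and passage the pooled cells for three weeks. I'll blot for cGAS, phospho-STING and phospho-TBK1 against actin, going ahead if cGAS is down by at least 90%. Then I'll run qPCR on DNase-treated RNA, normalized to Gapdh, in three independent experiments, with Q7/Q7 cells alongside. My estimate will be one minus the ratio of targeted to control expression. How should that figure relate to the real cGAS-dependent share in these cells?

It should be close to the real cGAS-dependent share, and probably slightly below it.

My first thought is that transfected plasmid is itself a cGAS ligand, so it could inflate expression in the control, which can still sense it. But that response fades over days, and three weeks of passaging should clear or dilute the free plasmid. Both pools also go through the same selection, and pooling averages out clonal quirks, so I'm comfortable with the comparison.

Then there's the remaining cGAS. In a CRISPR pool, that mostly means a minority of cells that escaped knockout. If 10% retain normal signalling, a true share of 80% would read as roughly 72%. Signalling to neighbours could widen that gap a little, but your 90% threshold keeps it modest, and falling phospho-STING and phospho-TBK1 will confirm that the pathway is down.

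I'd calculate the fraction separately for each gene in each experiment and report the mean and spread. The Q7/Q7 cells will show how far towards the normal baseline expression has fallen.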